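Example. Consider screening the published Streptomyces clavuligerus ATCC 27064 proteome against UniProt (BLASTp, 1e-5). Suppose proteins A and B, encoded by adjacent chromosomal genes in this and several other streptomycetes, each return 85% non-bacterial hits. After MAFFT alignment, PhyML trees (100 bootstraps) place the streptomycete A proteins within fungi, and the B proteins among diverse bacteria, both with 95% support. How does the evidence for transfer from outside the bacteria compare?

The percentage of non-bacterial hits measures how many database sequences from each group pass the threshold. Without any transfer, a bacterial protein could return 85% simply because its family is expanded or heavily sampled in eukaryotes. Its closest relatives in a tree would still be bacterial, which is exactly what B shows. A's position within fungi is not expected from ordinary bacterial inheritance.

Fungal contamination of the assembly could mimic that position, but the same chromosomal pairing in several streptomycetes makes this very unlikely. Adjacency does not give B the same origin, however, because genes with different histories can become neighbours and then be inherited together.

Long-branch attraction or incorrect rooting could also mislead, since bootstrap support measures consistency within the alignment. Transfer from bacteria into fungi would generally place fungi inside a bacterial group, so rooting matters. Nothing given suggests either error, and nesting within fungi is stronger evidence than merely being their sister group.

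The evidence is therefore substantially stronger for A, which is a good candidate for transfer from a fungus into an ancestor of these streptomycetes. B has no phylogenetic support for a non-bacterial origin, despite its identical hit percentage, although transfer among bacteria remains possible.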